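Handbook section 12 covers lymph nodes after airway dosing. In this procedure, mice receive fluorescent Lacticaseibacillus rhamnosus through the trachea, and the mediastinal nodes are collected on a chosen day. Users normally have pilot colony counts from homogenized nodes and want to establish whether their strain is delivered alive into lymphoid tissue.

1. Plate nodes from half the mice to establish viability. Bacteria on the capsule and attached lymphatics can contribute hundreds of colonies, so growth cannot establish entry.
2. Section the remaining nodes untrimmed, staining B220 and CD3 to reveal lymphocyte zones.
3. Image complete sections, because central fields miss peripheral bacteria.
4. Count intact bacteria separately in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Only the last two demonstrate entry.
5. Repeat for each organism, because data on the peripheral contribution are sparse.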